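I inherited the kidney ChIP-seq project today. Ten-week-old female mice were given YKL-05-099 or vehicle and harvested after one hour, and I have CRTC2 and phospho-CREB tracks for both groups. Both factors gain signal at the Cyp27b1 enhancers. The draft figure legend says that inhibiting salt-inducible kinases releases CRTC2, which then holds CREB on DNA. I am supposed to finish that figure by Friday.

These tracks cannot establish that mechanism. This drug can raise parathyroid hormone (PTH), which would increase phospho-CREB by itself. Not every lab sees a rise, so I need our own PTH and FGF23 measurements spanning 30 minutes to 24 hours, especially hours one through three. I will also repeat the ChIP with the unrelated inhibitor SK-124. If it recruits CRTC2 while only YKL-05-099 raises PTH and phospho-CREB, I will label CRTC2 recruitment probably direct and phospho-CREB probably hormonal. Firmer wording must wait for PTH blockade.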